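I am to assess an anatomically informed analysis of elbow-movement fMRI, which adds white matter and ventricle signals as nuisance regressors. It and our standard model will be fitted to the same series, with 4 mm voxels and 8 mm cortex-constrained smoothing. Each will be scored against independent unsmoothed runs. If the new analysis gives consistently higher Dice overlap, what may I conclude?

A method using anatomy, judged against a sharp reference, makes me wonder about a hidden head start. Scores mislead when the competitors differ in some other trait that earns points. Constrained smoothing has such a trait when set against a Gaussian of equal width: it averages fewer voxels, particularly coarse ones, and can win by blurring less.

For that to operate, though, my two arms would need different spatial averaging. They start from one smoothed series, so every voxel has the same neighbours and weights in both. Only the regressors change.

I'll fit both models, apply the same threshold rule, and report the paired Dice differences with a confidence interval. A consistent gain will let me conclude that the added regressors improve agreement with this reference under our usual smoothing.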